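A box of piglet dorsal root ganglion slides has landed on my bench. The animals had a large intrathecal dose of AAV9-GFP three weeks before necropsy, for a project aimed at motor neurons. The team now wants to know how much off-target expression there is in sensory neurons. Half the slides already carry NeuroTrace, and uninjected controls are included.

Counting only NeuroTrace cells could falsely reassure them. In mice, very green neurons can lack that stain, and satellite cell nodules can replace others. I can't assume piglets match, so I'll check.

I'll count stained neurons first, then hunt through GFP for missed cells with a neuron's size, shape and nucleus. Those above the control threshold join both my positives and my total. As this fix is untested, I'll show both percentages. I also need blind lesion scores from hematoxylin and eosin on the remaining slides, because nodules would mean toxicity and a count of survivors alone.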